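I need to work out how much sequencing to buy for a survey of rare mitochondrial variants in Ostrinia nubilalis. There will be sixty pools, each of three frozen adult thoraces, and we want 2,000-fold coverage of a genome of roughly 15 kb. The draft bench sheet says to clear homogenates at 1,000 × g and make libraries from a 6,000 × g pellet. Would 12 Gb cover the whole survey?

My answer depends on the share of reads that are mitochondrial, and that depends on which pellet we extract. The one on the bench sheet is rich in nuclear DNA in this species. We would get thin coverage, and rare variants would seem absent simply because we had missed them.

The sheet has to change before I cost anything. After clearing and the 6,000 × g spin, we must carry the supernatant on to 13,000 × g, with each spin lasting 10 minutes at 4 °C. That last pellet's mitochondrial-to-nuclear ratio is hundreds of times the earlier one's, and frozen thoraces are fine.

Each pool needs 15,000 × 2,000 bases, or 30 Mb, of mitochondrial sequence. With about a quarter of reads on target, that means 120 Mb per pool and 7.2 Gb for sixty. Unenriched DNA, at under one percent, would take more than 180 Gb.

So 12 Gb leaves room for duplicates and uneven pooling. I'll rewrite the sheet to extract the 13,000 × g pellet and request the 12 Gb.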